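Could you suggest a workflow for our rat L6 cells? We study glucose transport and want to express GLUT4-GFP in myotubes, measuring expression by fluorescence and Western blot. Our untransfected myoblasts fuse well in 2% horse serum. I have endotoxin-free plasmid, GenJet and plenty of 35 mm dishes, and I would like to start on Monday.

Most people would first try the manufacturer's approach for muscle cells, transfecting them in suspension and replating. In mouse C2C12 cells, that leaves many rounded cells and only a few dim myotubes, possibly because detachment and concentrated polymer stress cells that need contact to fuse. Waiting to transfect mature myotubes also fails. I would transfect attached myoblasts and differentiate them that day.

1. Grow the monolayer to about 95% confluence.
2. Combine 2 µg plasmid and 8 µL GenJet in 200 µL serum-free DMEM for 15 minutes at room temperature.
3. Exchange the growth medium for another 200 µL of serum-free DMEM and drip in the mixture.
4. Allow 20 minutes at 37°C, then add 2 mL warm growth medium.
5. After 3.5 hours, rinse with PBS and begin daily feeds with your differentiation medium.

This procedure comes from limited C2C12 work, so its success in L6 needs checking. Compare fusion with an untransfected dish in brightfield, and blot a time course to choose your harvest day.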